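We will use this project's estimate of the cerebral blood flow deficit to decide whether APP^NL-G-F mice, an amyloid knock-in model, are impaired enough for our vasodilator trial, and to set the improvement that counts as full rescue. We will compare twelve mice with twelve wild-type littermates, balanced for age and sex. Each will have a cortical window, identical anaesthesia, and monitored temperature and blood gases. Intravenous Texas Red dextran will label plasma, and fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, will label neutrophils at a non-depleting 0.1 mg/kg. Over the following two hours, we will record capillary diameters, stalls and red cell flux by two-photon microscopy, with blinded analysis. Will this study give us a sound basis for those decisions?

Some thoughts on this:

In amyloid mice, part of the flow deficit can come from neutrophils sticking in capillaries, and the label binds those very cells. Is it only a label? Anti-Ly6G can interfere with neutrophil adhesion, and at higher doses it releases capillary stalls within minutes, before cell numbers fall. A non-depleting dose is therefore not necessarily inert.

Is 0.1 mg/kg too little to matter? A 30 gram mouse receives 3 micrograms, or about ten trillion antibody molecules. A few million circulating neutrophils, allowing roughly a hundred thousand binding sites each, offer only a few hundred billion sites. The antibody is in excess, at around ten nanomolar in blood, so substantial occupancy is plausible. That does not prove adhesion changes, but I cannot dismiss it on dose. Would treating both genotypes cancel the effect? No, because wild types have few stalls to release, so the knock-ins would improve more. The deficit would shrink, making the model look unsuitable or setting the rescue target too low.

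Could something else manufacture a deficit? Anaesthesia, carbon dioxide and cooling all alter flow, but these are matched or monitored. Window inflammation can cause stalls, but both groups have the same surgery. Dextran at tracer doses should barely affect viscosity, and it too is shared.

Might noise hide the difference? With twelve animals per group and 15 percent variation between mice, the standard error of the difference is about six percent. That is adequate to detect a deficit of around 20 percent, the sort worth treating.

As written, I would not rely on the estimate for either decision. Suppression by the antibody is uncertain at this dose, with mixed results between labs, but it is credible, and nothing in the design would reveal it. Record diameters, stalls and flux with dextran alone first, since unlabelled cells show as shadows in the plasma, and base both decisions on those values. Only then inject anti-Ly6G to identify the cells in the remaining stalls. With that reordering, the study should serve well.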